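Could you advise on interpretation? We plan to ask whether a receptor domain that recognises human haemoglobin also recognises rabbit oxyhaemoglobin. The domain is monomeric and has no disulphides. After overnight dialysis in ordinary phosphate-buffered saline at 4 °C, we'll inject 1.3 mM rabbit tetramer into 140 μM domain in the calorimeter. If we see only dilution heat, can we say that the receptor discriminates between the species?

Your argument assumes that what comes out of storage is what went in. A mixture with a reactive ingredient keeps changing, often even when chilled, and the loss can pass for biology. Plasma from mouse blood parked on ice can suggest severe arginine deficiency, probably because an enzyme consumed the arginine after the draw.

In your dialysis, the ingredient to watch is oxyhaemoglobin, a slow source of superoxide and peroxide. Above roughly 1 mM tetramer, the human protein can fail to bind after a night without reductant, probably from oxidation at the interface. I can only suspect this for rabbit, but it would look exactly like species specificity.

So you couldn't make the claim yet. Put fresh β-mercaptoethanol in the dialysis buffer from the outset, at 1 mM (70 μL per litre), and take human haemoglobin through alongside as a positive control. Cross-check by injecting 600–800 μM domain into 20–40 μM rabbit haemoglobin just off a gel-filtration column. If human binds while rabbit stays flat in both directions, and a pull-down agrees, you have your case.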